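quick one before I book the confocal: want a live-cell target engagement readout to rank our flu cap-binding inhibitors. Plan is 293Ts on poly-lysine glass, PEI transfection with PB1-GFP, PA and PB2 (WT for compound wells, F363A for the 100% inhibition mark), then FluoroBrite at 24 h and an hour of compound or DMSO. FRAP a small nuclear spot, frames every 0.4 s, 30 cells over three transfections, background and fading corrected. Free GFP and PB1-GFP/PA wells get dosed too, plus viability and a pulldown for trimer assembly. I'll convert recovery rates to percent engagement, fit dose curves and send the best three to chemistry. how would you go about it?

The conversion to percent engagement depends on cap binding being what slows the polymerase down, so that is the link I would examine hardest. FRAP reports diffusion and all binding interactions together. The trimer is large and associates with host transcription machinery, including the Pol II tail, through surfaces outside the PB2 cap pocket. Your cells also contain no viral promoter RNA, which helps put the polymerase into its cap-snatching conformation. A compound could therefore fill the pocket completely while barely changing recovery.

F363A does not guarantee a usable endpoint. To stand for a fully drugged polymerase, it must lose cap binding and keep everything else that slows the complex. Has anything in the plan tested the second condition? The pulldown checks only the viral subunits, while the viability, free GFP and dimer wells address general compound effects. A substitution in the pocket could unsettle nearby PB2 surfaces and weaken Pol II association while all those checks pass.

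That matters because diffusion depends only weakly on mass, whereas losing a slow partner can speed recovery greatly. Such a mutant would give a large, reproducible shift that looked like proof of the assay. Clean inhibitors would then seem weak against an endpoint they cannot reach, and chemistry might receive compounds that release the trimer by some other route.

I would hold the dose series and not build the scale on F363A. First, blot your PB1 pulldowns for endogenous serine-5-phosphorylated Pol II, comparing wild type with several pocket mutants per recovered trimer. Accept a benchmark only if it retains that association and has directly verified loss of cap binding. Second, test that mutant in one FRAP session. A clear increase in mobility would justify continuing. Otherwise, rank by cellular thermal shift, which does not need occupancy to change mobility.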